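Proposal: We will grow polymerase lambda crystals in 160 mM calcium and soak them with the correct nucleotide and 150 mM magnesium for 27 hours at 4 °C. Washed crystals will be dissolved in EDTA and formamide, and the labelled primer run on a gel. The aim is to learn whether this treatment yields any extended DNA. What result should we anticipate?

Review: The treatment depends on one bound species giving way to another, and such handovers can remain unfinished while a reaction proceeds. Indeed, catalytic site A may still be 70-80% calcium after this soak, even with site B wholly magnesium. That misleads anyone who uses product to identify the metal.

Your question, however, concerns the product itself. An extended primer is extended whichever ion occupies A when you dissolve the crystal, and substantial incorporation does occur under these conditions. Expect a band one nucleotide longer, probably with some unreacted primer remaining. Run the gel as proposed, since no metal analysis is needed to read it.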